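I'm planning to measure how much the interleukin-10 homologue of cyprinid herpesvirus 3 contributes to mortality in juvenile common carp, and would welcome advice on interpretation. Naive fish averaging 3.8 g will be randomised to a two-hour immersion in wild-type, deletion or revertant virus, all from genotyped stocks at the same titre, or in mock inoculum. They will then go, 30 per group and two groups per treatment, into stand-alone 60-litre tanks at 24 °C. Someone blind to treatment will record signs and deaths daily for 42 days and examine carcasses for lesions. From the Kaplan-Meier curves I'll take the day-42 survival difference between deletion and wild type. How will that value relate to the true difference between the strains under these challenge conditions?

Wild-type virus reaching the deletion group would pull the curves together. To hide a substantial difference, however, it would need either a labelling error or transfer early enough to compete with an infection already established by immersion. Genotyped stocks and stand-alone tanks make both unlikely, provided nets and siphons are kept separate. Healthy mock groups would argue against general spread, and PCR across the deletion in a few carcasses per tank would confirm strain identity.

Fish within a tank also infect one another, so deaths are not fully independent. This is part of the challenge being measured, and it affects precision more than direction. With 60 fish per strain, the 95% interval is roughly 15 to 18 percentage points either way at intermediate mortality, and wider if tanks differ. At 24 °C, acute deaths should be largely over well before day 42, so little will be missed.

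The measured value should therefore be an approximately unbiased estimate of the true survival difference under these conditions. Report it with its interval and the individual tank curves. If the revertant tracks wild type, a clear difference can be attributed to the deletion, while a value near zero argues against a large contribution without excluding a small one.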